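A supplement's importance is easily underestimated when the control makes its own. Pseudomonas putida, given ferric chloride in neutral phosphate medium, is short of iron and pours out the scavenging pigment pyoverdine. Added pigment delivers iron and appears to inhibit production. With fresh ferrous sulfate, controls make almost none, and the same addition is seen to stimulate it. What an addition reveals depends on the baseline.

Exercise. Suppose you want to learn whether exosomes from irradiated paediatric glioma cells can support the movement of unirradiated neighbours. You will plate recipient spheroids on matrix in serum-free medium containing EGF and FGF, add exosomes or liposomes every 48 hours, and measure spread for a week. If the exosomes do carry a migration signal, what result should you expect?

Solution. The recipients produce the kind of thing being added, so the control is already stimulated, like the bacteria on ferric chloride. Their exosomes, helped by the growth factors, probably leave little response to spare. The two groups may therefore look alike, inviting the false conclusion that the exosomes are inert. Don't predict inhibition, which in the bacteria depends on iron delivery.

There, changing a salt quiets the control. Here, use GW4869 from the outset to reduce the recipients' secretion. Try 10–20 µM, verifying that cells stay viable and each releases fewer vesicles. Cross inhibitor or matched DMSO with liposomes or donor exosomes at 10 µg/mL. If the signal is being masked, the inhibitor should slow migration and the exosomes should partly restore it.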